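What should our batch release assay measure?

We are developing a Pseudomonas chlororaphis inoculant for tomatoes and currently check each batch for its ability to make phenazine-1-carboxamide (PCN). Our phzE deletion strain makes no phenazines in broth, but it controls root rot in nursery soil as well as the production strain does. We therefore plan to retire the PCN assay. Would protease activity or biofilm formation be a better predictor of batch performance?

Best answer: Keep the PCN assay for now, because you could be discarding a measure of your active compound. PhzE acts early. Your mutant still has PhzH, which converts phenazine-1-carboxylic acid (PCA) into PCN, and other soil pseudomonads can release PCA. An empty broth extract cannot exclude PCN production on roots.

Make an in-frame phzH deletion in the production strain and compare it with the parent and phzE mutant in nursery soil. Include a phzE phzH double mutant, since the phzH single mutant accumulates PCA, which has activity of its own.

Then grow the strains with and without a noninhibitory dose of PCA. Measure PCN and fungal inhibition, including solvent and PCA-only controls.

If removing phzH weakens the phzE mutant's protection and abolishes its rescue by feeding, PCN probably matters and your assay should stay. If protection survives all the deletions, investigate other markers.

This bypass is only a possibility in your soil. Before changing specifications, check complementation and colonization, and measure PCA and PCN around the roots.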